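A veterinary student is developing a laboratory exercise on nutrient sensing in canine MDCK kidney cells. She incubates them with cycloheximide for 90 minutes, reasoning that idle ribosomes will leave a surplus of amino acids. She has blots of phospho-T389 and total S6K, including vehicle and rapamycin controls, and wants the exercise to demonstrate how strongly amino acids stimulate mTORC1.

Bands like these arise from the balance between inputs that activate mTORC1 and proteins that hold it back. Stopping ribosomes can alter both sides, since amino acids go unused while degraded proteins go unreplaced. One vulnerable protein is NPRL2, a member of the inhibitory GATOR1 complex.

**1. Would a stronger phospho-S6K band demonstrate what she intends?**

It would not, because NPRL2 depletion might also strengthen it. With a half-life of about a quarter of an hour, 90 minutes would leave only 2^(−90/15), or roughly 2%. This is a warning rather than a prediction for dog cells: the estimate concerns overexpressed, tagged human protein, and its disappearance is not proven to cause activation. Rapamycin would suppress the band under either explanation.

**2. How should she run the exercise?**

She should supply the nutrients herself and leave out the drug. Cells first spend 50 minutes without amino acids, with any serum dialyzed. She then adds a warmed, pH-neutral mixture, glutamine included, to reach the usual medium concentrations without altering glucose or serum. Ten minutes later, she lyses these cells and mock-treated starved cells, and compares phospho-T389 divided by total S6K.

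**3. What if the exercise has to include a translation block?**

She should take cycloheximide and vehicle samples at 0, 5, 10, 15 and 30 minutes, assaying NPRL2, intracellular amino acids and S6K phosphorylation. Native NPRL2 is difficult to detect, so she needs an antibody verified against depleted cells or a tag on the endogenous gene. Its stable partner NPRL3 will not reveal the loss. After correcting for loading, she fits ln(NPRL2) against time and divides −0.693 by the slope to obtain the half-life.

A nutrient interpretation gains support only if amino acids and phosphorylation go up before NPRL2 goes down, and even then loss of REDD1 could contribute. Otherwise, her handout should call the result a response to inhibited translation.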